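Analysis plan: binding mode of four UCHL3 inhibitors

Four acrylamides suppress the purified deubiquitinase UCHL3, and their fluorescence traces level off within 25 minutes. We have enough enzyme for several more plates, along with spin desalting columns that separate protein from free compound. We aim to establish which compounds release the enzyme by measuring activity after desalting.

Samples will be desalted after both 1 and 12 hours with excess compound. Level traces cannot set this timing, because a mild electrophile may occupy the enzyme quickly yet take hours to bond permanently.

Recovery will be the final rate divided by that of an equally aged, desalted vehicle control, so that enzyme decay is not counted as inactivation. Substantial, stable recovery will indicate reversibility over this period. Recovery falling towards zero will provisionally indicate slow irreversible inactivation, and negligible recovery throughout will indicate irreversibility on this timescale. Twelve hours is a starting estimate, which we will extend if recovery is still declining.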